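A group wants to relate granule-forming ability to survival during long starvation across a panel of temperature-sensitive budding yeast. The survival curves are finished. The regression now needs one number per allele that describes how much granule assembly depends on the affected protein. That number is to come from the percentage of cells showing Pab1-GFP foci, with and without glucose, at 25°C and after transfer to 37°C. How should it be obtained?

Let I be induction, the starved percentage minus the fed percentage. Heating for time t acts on both the mutant protein and the rest of the cell. As a simple model, write

I(t) = I(0) × h(t) × a(t),

where h is the fraction of the response surviving heat itself, and a is the fraction surviving allele inactivation. Wild type has a = 1, so its ratio R = I(t)/I(0) estimates h. Hence

a = R(mutant)/R(wild type).

After the conventional hour at 37°C, h can be small. The mutant ratio alone then exaggerates the defect, while the corrected ratio divides by a small, noisy number. Fed controls cannot reveal this, since suppression creates no foci.

The experiment must therefore keep h near 1. Hold cells for about 10 minutes in prewarmed 37°C medium, or try an hour at 33°C, then starve for 10 minutes. Because h is poorly characterized, measure it at 0, 10, 20, 30 and 60 minutes. If it is low, reduce heating, as longer starvation introduces granule dissolution.

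Use 1 − a in the regression, trusting values near zero only after confirming inactivation.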